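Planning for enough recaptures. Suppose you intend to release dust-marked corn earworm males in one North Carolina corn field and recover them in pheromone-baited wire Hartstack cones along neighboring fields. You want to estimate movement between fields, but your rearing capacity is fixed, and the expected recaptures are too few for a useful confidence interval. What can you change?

Change how the traps look. Shade matters even at night, and bare wire collects fewer males than wire covered in white cheesecloth. Covering may multiply catches by about 1.4, 1.8 or five. That spread is unexplained, so don't size your release around fivefold.

Before releasing, cover both cone and collector on some traps with white or yellow cheesecloth. Rotate them with bare traps for six nights, comparing shares of each night's catch. If a covering consistently wins, use it at every recapture station so that trap differences don't masquerade as dispersal. Otherwise, leave them all bare.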